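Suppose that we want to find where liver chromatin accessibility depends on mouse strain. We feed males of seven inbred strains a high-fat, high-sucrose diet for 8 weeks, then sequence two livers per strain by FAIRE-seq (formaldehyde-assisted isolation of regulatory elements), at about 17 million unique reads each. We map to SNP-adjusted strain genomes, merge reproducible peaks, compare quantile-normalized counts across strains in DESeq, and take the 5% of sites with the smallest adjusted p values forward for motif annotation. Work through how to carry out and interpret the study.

I first want to know whether the reads will stretch far enough. If roughly 10% of 17 million fall in 40,000 peaks, I get about 40 reads per peak, against about three per 500 bases of background. That gives counting noise near 16%, comparable to perhaps 20% variation between mice. With two livers per strain, a twofold difference is nearly three standard errors, and a fourfold difference is over five. Weak sites will run short of reads, but strong differences should emerge, especially with dispersion estimates shared across sites. Eight weeks also far exceeds the minutes to days needed for chromatin remodelling, so I am sampling an established dietary response.

Could one unusual strain fill my top 5%, roughly 2,000 sites? An even share would be about 300 per strain, and it would need to drive perhaps half the list to redirect the motif analysis. Classical inbred strains share a mosaic of ancestral haplotypes, so I expect many different groupings, although a wild-derived strain could contribute disproportionately. At equal effect size, a three-versus-four split also gives twice the between-strain sum of squares of a one-versus-six split, so the test does not inherently favour loners. Besides, a reproducible difference in one strain is still strain dependence. Plotting the strain patterns will be enough to describe it properly.

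I would go ahead. I would count over the union of peaks reproducible within any strain, in common coordinates, supply the quantile adjustment as normalization factors on raw counts, and test the overall strain effect. I would report the false discovery rate reached at the 5% cutoff and compare motifs against nonvariable peaks matched for GC content and coverage. The result should be a useful list of the most clearly strain-dependent sites in males on this diet, with motifs nominating candidate regulators.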